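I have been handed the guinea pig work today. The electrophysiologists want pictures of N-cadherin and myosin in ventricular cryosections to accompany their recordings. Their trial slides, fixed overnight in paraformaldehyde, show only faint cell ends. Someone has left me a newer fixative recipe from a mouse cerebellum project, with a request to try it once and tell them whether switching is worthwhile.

A quick trial could wrongly convince me that switching is useless. The cerebellum recipe is glyoxal with acetic acid, and in mouse heart even a little acid drags N-cadherin staining down to the level of overnight paraformaldehyde (PFA). I would be comparing two poor preparations. Strongly acidified 9% glyoxal would also shrink the fibers and wipe out the sarcomere pattern.

So my first bottle will hold just 7.5 mL of 40% glyoxal and 92.5 mL PBS, giving 3%, and I will note its pH. I will perfuse with PBS and then fixative, immerse overnight at 4°C, wash, and give the tissue a night each in 15% and 30% sucrose. Cryosections get an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking and staining.

I am extrapolating from thin mouse evidence, so I will also try acid and ethanol individually, alongside 15-minute and overnight PFA. I will give my verdict after dividing peaks by valleys on line profiles and checking eosin sections for gaps.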